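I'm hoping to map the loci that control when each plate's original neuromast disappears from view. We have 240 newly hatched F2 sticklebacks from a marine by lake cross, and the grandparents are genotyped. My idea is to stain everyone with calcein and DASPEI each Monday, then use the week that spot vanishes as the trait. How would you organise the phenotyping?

Change the trait, because DASPEI reportedly becomes unreliable with reuse on one fish, and you could map staining failure as disappearance.

Reserve a small group for weekly calcein without DASPEI. When their plates are forming, stain batches of the remainder with calcein, add a single DASPEI staining two days later, and image once. Map the proportion of plated segments lacking the original neuromast, adjusting for plate count.

Some labs see this problem and others don't. Before attempting individual disappearance dates, test your entire Monday schedule against stage-matched siblings new to DASPEI.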